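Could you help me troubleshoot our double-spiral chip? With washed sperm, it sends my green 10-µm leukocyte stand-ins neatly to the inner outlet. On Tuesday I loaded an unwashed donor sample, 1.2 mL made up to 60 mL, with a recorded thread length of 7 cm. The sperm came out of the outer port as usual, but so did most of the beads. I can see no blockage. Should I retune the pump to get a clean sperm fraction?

Leave the pump at its washed-cell setting and put the outer fraction through again. A thread over 4 cm indicates highly viscous semen, which can displace large beads without moving sperm, even at your dilution. The suspected cause, still unproven, is surviving gel-like material that crowds the inner wall.

Plan on four passes altogether, throwing away the inner fraction each time. Above all, don't give up if the second also looks poor. Those early passes mainly condition the liquid, apparently by breaking up or discarding the gel, and the useful separation comes afterward.

Your 60 mL will shrink to just under 4 mL, so make sure your dead volume is smaller than that.

At every pass, count sperm and beads and photograph the channel near the outlets. You are looking for the green stream to move back inward. Multiply the separate bead retention fractions for overall carryover, since projecting Tuesday's value forward would be far too pessimistic.

Stop at your purity target. If the stream stays outward, dilute more or prewash. Finally, confirm with real leukocytes, which beads only approximate.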